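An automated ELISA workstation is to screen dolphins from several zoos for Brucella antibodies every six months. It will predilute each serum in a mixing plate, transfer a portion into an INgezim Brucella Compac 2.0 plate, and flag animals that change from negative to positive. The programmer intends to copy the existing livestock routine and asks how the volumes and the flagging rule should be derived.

Make the two pipetting stages multiply to a final serum dilution of 1:20. The reason follows from how the signal forms.

Bound kit antibody generates colour, read as optical density (OD) at 450 nm. The ratio of sample OD to negative control OD represents the binding that remains, so percent inhibition is 100 × [1 − (sample OD / negative control OD)]. The 40% cut-off is thus reached when colour falls to 60% of the control.

A useful dilution must leave uninfected dolphins short of that point and carry infected ones past it. Among zoo dolphins accepted as brucellosis-free, approximately one in four passes it at 1:5 and one in fifteen at 1:10, so the copied routine would raise false alarms. These cease at 1:20, with culture-positive striped dolphins still detected. At 1:40, an infection can escape.

That leaves 1:20, subject to revision as its sensitivity becomes clearer. Program 20 µL serum into 180 µL diluent, transfer 50 µL onto 50 µL diluent in the assay well, and flag at 40%.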